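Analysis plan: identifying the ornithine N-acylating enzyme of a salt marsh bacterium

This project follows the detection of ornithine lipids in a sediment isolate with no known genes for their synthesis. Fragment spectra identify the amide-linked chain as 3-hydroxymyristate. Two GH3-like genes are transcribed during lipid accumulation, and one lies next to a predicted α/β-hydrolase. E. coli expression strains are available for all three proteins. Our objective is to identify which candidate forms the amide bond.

The customary test is to look for new lipids in the expression strains, but it can return a blank for an active GH3-like enzyme. Low free fatty acid availability is a possible, unproven reason, and feeding may merely generate acyl-CoA. Our primary screen will therefore use supplemented crude lysate.

Matching the substrate to the native lipid risks a second false negative, because a 3-hydroxy acid can produce far less signal than an unsubstituted one. Both candidates will receive myristate, palmitate and 3-hydroxymyristate in separate reactions.

Candidate and empty-vector extracts will be standardised to approximately 1.5 mg/mL protein. Substrate will be dispersed by drying 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM acid, followed by resuspension in Tris and 20 minutes of sonication. Each 200 µL assay will include 100 µL extract, 50 mM Tris (pH 8), 10 mM MgCl₂, 5–10 mM ATP and 1 mM ornithine, the last being an untested initial choice.

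Incubations will last 30–60 minutes at 30°C and end with 500 µL methanol and 250 µL chloroform. Following Bligh–Dyer partitioning, organic phases from several identical assays will be pooled for LC-MS.

Neutral target masses will equal the two substrates' sum minus 18.011. The [M−H]⁻ targets are 341.281 for myristate, 369.312 for palmitate and 357.276 for 3-hydroxymyristate. Hydroxy acid samples will also be searched for diacylated lipid arising through host activity.

A positive call requires product with any one acid, none in the vector control, and a sharp reduction on separately omitting ATP, magnesium and fatty acid. A weak hydroxy acid response will not disqualify a candidate. Because the expected preference is qualitative and based on a single enzyme, further chain lengths and amino acids will be examined.

Finally, hits will be incubated with 3-hydroxymyristate and hydrolase lysate to test whether mature lipid becomes dominant. Native gene deletion will follow if the isolate is tractable.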